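Five millimolar MTSEA, a supposedly membrane-permeant reagent, can leave a transporter's inward-facing cysteine only partly modified in intact cells. Add enough detergent and the same dose modifies it and abolishes binding. The weak response reflects the membrane in between. In general, an abundant reagent can still be scarce at its target.

Exercise

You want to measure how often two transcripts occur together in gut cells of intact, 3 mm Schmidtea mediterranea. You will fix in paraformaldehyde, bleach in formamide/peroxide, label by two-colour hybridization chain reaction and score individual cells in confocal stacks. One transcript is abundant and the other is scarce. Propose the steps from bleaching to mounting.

Solution

The probes correspond to MTSEA, gut transcripts to the cysteine, and surrounding tissue to the membrane. Poor delivery would lose the scarce transcript first, making double-positive cells look single-positive.

The analogy doesn't choose the treatment, and an SDS detergent soak fails here. Incubate the bleached animals in DEEP-Clear S1 for 30 minutes at 37°C. It improves both labeling at depth and brightness per cell, plausibly by extracting lipids. Omit proteinase K, which chiefly aids penetration and gives nothing beyond S1. After hybridizing, wash four times for 30 minutes at about 23°C, for roughly three times the signal left at 37°C. These washes are less stringent, so include a biological negative. Amplify overnight, post-fix and mount in ProLong Glass, never Scale S4, which eliminates the fluorescence.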